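A method trusted to reach every cell usually misses some, and conclusions drawn as though it hadn't go astray. I've read two examples today.

Cells given several plasmids together often express one without expressing all, for reasons unknown. Counting by one marker understates what fully equipped cells produce, and adding more DNA doesn't fix lipid-based delivery.

In developing cortex, small tracer injections miss the earliest-born neurons. Anyone who puts all unlabelled cells into the other class can get the birth order backwards. The solution is to identify that class positively.

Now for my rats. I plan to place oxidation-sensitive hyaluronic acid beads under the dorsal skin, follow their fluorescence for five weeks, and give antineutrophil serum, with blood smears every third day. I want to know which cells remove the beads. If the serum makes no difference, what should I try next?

My smears would be the single marker, certifying a completeness they can't see. Blaming macrophages next would be classification by exclusion, as with the tracer. Meanwhile, neutrophils could still be entering the beads, and I'd be writing them off. In mice, even 98% depletion from blood barely slows this material's loss, probably because a trickle of cells supplies enough oxidant, whereas disabling the oxidative burst nearly halts it. For rats that is only a suspicion, but I doubt more serum would settle it.

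I mustn't treat unchanged degradation as evidence for another cell type. I'll count neutrophils in explants on day 1 and near the control half-life. Next I'll compare rats with a defective phagocyte oxidase against matched controls. Finally, I'll irradiate, transplant marrow, and sample during recovery. If neutrophils matter, beads should persist in the mutants, and should start disappearing in transplanted rats as neutrophils come back.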